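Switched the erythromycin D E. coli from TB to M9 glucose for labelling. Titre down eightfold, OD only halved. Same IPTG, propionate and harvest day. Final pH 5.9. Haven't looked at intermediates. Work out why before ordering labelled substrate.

My first suspect is acidification, compounded by growth on glucose. Half the biomass explains twofold, leaving a fourfold drop per cell. M9 is modestly buffered, and pH 5.9 suggests acetate overflow. At that pH, both acetate and propionate become more inhibitory. Next comes glucose repression of lac-controlled expression and any natively regulated propionate activation. Third, losing TB's amino acids may slow enzyme production enough that your usual harvest is too early.

Start by running LC-MS on any saved M9 and TB samples for 6-deoxyerythronolide B, erythronolide B and mycarosyl erythronolide B. If everything is low, suspect expression or precursor supply. Accumulation of the first points to EryF, so add iron, which basic M9 lacks. The second implicates mycarose supply or transfer, and the third desosamine. Bring both broths to about pH 9 just before extracting, because erythromycin D extracts poorly from acidic broth, and that alone could explain part of the gap.

Then run five unlabelled conditions in duplicate: TB, your current M9, M9 glucose with 100 mM MOPS at pH 7.2, that buffered medium with trace metals including about 20 µM iron, and the same again with glycerol replacing glucose. Adapt the minimal precultures beforehand, induce at matched OD, and follow pH, OD and products daily until two days past your usual harvest.

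Recovery with buffer implicates pH, while a further gain with metals indicates a deficiency. A gain with glycerol suggests repression or overflow, so use it, or feed glucose slowly if glucose must carry the label. If titre is still climbing, simply harvest later. Should nothing help, compare soluble synthase on a gel and try 0.2% casamino acids, accepting some dilution of a glucose label.

Before ordering, consider whether you need M9 at all. If you only want the macrolactone labelled, labelled propionate in TB may do, with enrichment checked in a small culture. Labelling the sugars needs labelled glucose or glycerol, and uniform labelling needs labelled propionate as well.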